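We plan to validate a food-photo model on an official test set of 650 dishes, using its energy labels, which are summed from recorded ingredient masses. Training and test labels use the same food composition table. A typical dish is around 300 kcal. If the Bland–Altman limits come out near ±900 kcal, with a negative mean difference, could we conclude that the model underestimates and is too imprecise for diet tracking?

Mismatched composition tables are the usual suspect for a bias, but you have the same table throughout.

What remains untested is the bookkeeping beneath your reference. A difference between prediction and reference doesn't say which is wrong, and when the reference accumulates many entries, one oversized entry can shift the mean difference and swamp the variance.

For you, a single ingredient mass that added 11,000 kcal to one dish would widen limits of ±200 kcal to nearly ±900, and pull the mean difference down by about 17 kcal. So your supposed result fits either a poor model or a much better one with one corrupt label. You couldn't yet conclude either.

To separate them, vet the labels before you look at predictions, official though they are. Examine the extremes for impossible meals, compare each ingredient with normal servings, and reconcile ingredients with dish totals. Use the photographs to tell feasts from typing errors. Correct only on independent evidence, recalculate the nutrients, and exclude unfixable records from the corrected version. Report bias, limits and mean absolute error for both versions, with the numbers corrected and excluded. Then check the plot for isolated points that still control the limits, and judge suitability for diet tracking from the corrected results.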